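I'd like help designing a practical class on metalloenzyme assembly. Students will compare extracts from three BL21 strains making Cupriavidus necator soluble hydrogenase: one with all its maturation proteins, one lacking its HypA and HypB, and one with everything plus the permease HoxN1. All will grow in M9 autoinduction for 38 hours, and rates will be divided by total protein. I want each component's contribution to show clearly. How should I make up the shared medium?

Unequal cell yields are the usual objection to a class comparison, but dividing by protein deals with those.

The harder matter is that you are comparing parts of a supply route, and their apparent importance depends on how much you supply. A dose copied from a related system may affect each strain differently, changing the very gaps you want to display.

Suppose you took 100 µM nickel from a protocol for the regulatory hydrogenase, which under IPTG induction can gain up to that dose even with a permease. For reasons unknown, your enzyme responds otherwise. Your complete strain would gain nothing over 1 µM, and might lose activity. The strain lacking HypA and HypB would be partly rescued, while the permease strain would lose activity and grow worse. Students would underrate both the insertion proteins and the transporter.

Draft the medium with 1 µM NiCl2, along with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. At that dose HoxN1 should give a two- to threefold advantage, which extra nickel alone doesn't deliver.

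Not every lab finds the same nickel response, so rehearse before term. Grow all three strains at 22–25°C with 0, 0.3, 1, 5, 25, 100 and 500 µM, in triplicate, and note growth and specific activity. Give the class the lowest dose at which the strains with HypA and HypB reach their maximum.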